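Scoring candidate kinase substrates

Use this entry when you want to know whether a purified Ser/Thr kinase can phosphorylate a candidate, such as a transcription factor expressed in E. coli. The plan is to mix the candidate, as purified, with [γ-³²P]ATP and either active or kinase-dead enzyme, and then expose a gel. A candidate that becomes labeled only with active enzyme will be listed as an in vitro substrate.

Most people would simply use the protein as it comes, and here that is correct. Bacterial preparations can carry Ser/Thr phosphate from the outset, as the ligase SINA2 does. Calling one unphosphorylated, or its activity phosphate-independent, takes a comparison of untreated, phosphatase-treated and rephosphorylated material. This assay makes neither claim, and any phosphate acquired before purification is nonradioactive and invisible on the film.

1. Put equal amounts of untreated candidate into both reactions, so that band intensities are comparable. There is no need to strip it first, and you should not count on better detection from doing so.
2. Include active kinase alone, so that its autophosphorylation is not mistaken for labeling of the candidate.
3. Incubate with labeled ATP, separate by SDS-PAGE, stain and expose. The stain locates the candidate and confirms loading.
4. Check the kinase-dead lane, which would reveal labeling by a contaminating enzyme. If that lane is blank and active kinase labels the candidate, record it as an in vitro substrate.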